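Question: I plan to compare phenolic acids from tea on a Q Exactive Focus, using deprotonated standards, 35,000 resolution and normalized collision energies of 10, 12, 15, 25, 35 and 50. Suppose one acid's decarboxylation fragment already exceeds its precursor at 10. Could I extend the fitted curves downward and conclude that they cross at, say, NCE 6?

Best answer: Your extrapolation takes its slope from the very end of the adjustable range. Equipment sometimes stops responding before its dial runs out, and a slope measured there says little about the specimen.

If your three lowest settings give equivalent collisions, the curves will look too shallow, and could cross at a spuriously low value. You would overstate the acid's fragility.

Lipid mediators on the Q Exactive HF often show just such a flat stretch below about NCE 18. An energy floor is a possible, unconfirmed explanation. For your acids and model it is only a suspicion, so compare replicate scans at 10, 18 and 20. Search lower if 10 and 18 differ, and higher if all three match. Retain one plateau point, space settings closely just past the edge, and fit from there upward. If the fragment already dominates on the plateau, report the crossover as unresolved.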